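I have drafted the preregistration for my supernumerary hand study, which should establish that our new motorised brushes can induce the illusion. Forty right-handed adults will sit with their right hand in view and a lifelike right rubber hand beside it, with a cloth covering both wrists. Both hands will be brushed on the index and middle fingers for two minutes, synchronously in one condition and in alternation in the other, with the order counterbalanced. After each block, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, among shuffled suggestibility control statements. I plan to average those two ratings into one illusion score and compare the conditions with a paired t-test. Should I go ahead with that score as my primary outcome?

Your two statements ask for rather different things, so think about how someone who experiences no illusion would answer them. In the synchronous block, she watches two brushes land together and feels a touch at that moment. Seeing a brush on rubber is different from feeling it there, though, and she still has just one right hand, so she should give low ratings to both statements in both blocks. Someone who does experience the illusion should raise both during synchronous brushing.

What matters for pooling is whether your particular comparison pulls those two experiences apart. Were you comparing a right rubber hand with a left one, with the strokes synchronous throughout, touch might remain doubled while ownership fell, and I would score them separately. Here the hand stays the same and only the timing changes. Alternating strokes weaken the reason to treat the rubber hand as one's own and also remove the basis for feeling two touches at once. Neither item should mask the other.

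I would go ahead with the mean of the two ratings as your primary outcome. The paired t-test suits the design, counterbalancing handles order, and the suggestibility statements you already have will help reveal indiscriminate agreement.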